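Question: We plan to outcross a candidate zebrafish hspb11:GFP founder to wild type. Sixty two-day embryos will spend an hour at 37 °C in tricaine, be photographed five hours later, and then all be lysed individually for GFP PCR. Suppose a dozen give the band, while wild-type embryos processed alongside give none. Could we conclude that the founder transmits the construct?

Best answer: Contamination is the usual objection, but your negative wild-type samples would make that unlikely.

More interesting is that you would drug the animals while their response develops. Aids to observation can shift the quantity observed, as when fluorescent beacons raise the level of the RNA they count, probably by stabilizing it. Indeed, mild heat appears to induce this reporter through muscle activity, and tricaine during heating abolishes the rise. Anyone measuring induction should anesthetize only for readout.

To mislead you, though, that effect would have to reach the evidence behind your conclusion. Yours is DNA, taken from every embryo regardless of brightness. The photographs may well show no induction, but an hour of stillness cannot add or remove an inherited construct. So yes, those bands would show transmission. Run the PCR as planned, report the positive fraction, and keep the founder.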